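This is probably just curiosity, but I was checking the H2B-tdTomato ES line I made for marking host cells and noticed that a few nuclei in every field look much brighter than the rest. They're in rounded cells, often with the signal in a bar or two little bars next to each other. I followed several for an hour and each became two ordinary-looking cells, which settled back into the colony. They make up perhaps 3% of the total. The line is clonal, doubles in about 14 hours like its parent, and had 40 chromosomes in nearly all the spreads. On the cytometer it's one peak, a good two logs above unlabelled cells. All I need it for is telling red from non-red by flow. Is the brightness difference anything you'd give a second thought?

No, those are cells in mitosis, and they're just what a healthy H2B reporter line should show. The tagged histone is packed into condensed chromosomes, so the same signal occupies a smaller space and looks brighter. A single bar is the metaphase plate, and two little bars are the chromosome sets separating in anaphase. Watching them become two ordinary cells confirmed it.

Your 3% also fits nicely. With a 14-hour doubling time, it works out at roughly half an hour in mitosis, which is normal for ES cells.

It won't affect telling red from non-red by flow. The cytometer measures total fluorescence per cell, so a cell about to divide will be only around twice as bright as a newly born one, which is tiny beside your two-log separation. Put the gate in the gap, use your usual singlet gating so that a red cell stuck to a non-red one isn't miscounted, and carry on using the line.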